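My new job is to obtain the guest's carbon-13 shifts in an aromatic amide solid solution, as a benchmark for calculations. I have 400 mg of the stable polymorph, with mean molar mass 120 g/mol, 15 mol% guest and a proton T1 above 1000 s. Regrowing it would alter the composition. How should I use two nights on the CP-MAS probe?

The peaks I need are small, and the sample takes ages to become ready again after each reading. Whenever those go together, nearly all the averaging time is spent waiting. Two nights would buy about seventy scans, so my shift list would probably omit the weakest carbons.

A paramagnetic additive would help, and it doesn't have to be grown into the crystals. Vigorous dry milling with CuCl2 can lower this kind of solid's T1 to about 1 s and preserve the polymorph, probably because spin diffusion links the interior protons to the copper.

I'll record a powder pattern and reserve some material, then mill 100 mg with 1.8 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. A second pattern must show unmoved peaks, no new phase and no halo. Then I'll measure T1 by saturation recovery and recycle at 1.3 times the result.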